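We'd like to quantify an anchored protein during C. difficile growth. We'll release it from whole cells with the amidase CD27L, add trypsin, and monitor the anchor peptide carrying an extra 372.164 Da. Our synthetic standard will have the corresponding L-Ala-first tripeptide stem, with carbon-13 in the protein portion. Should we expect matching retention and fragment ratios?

Isotope labels often raise fears of a retention shift, but yours is carbon-13, for which that is negligible. The weaker link is choosing a reference compound because its size agrees. Unlike molecules can agree on one scale and differ elsewhere. Folded but uncut DNA, for instance, can travel with cleaved DNA on a urea gel, creating apparent catalysis.

Your standard has alanine at the stem's beginning, while a stem with alanine at its end has the same formula. If the cells yield the latter, retention may differ, and transitions specific to your standard would make anchoring look scarce.

I would expect different fragments. Despite the amidase label, whole-cell CD27L digests can give stems lacking L-Ala, so yours most likely has D-Glu first and D-Ala last. The cause is unsettled, and your protein or strain may behave differently, so run a pilot before ordering. Search for trimmed stems, including the alanine-free 301.127 Da form. In your target, seek y ions shifted by 243.122 Da and a loss of 89.048 Da. If several ions agree, order the Glu-first standard.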